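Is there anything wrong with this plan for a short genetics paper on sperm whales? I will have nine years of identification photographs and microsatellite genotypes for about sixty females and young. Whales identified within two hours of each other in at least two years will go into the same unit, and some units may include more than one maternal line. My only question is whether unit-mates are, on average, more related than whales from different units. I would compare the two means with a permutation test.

Your plan suits your question.

The rule you are using never counts time apart. It can therefore give one label to two matrilines that are often seen separately, or to two units that are still gradually merging, as is known from one Eastern Caribbean population. That matters when someone wants to know how kinship shapes companionship inside a unit, or whether related units seek each other out. For those purposes, they should keep earlier labels, examine association in each year, and repeat between-unit tests without any merging pair.

You, however, are asking only whether unit-mates are more related on average than other whales. A subdivided unit can stay whole for that comparison. Your conclusion makes no claim that every pair of unit-mates is closely related or always together, so it holds its meaning even if a unit contains two maternal lines that are often sighted on different days.

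Build the units with the usual rule, permute unit membership among the whales, and report the difference in mean relatedness as you intended.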